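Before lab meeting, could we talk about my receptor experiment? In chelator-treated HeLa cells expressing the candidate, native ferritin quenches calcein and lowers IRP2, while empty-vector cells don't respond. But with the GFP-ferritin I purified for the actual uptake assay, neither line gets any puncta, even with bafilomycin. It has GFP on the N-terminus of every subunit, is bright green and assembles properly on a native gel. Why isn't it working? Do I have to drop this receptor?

Keep the receptor. My bet is that the GFP blocks binding: ferritin's N-termini face outward, so 24 GFPs can mask the surface of a perfectly assembled cage. Bafilomycin makes lysosomal quenching or degradation less likely.

To check, repeat your calcein assay with native ferritin plus a 20-fold excess of iron-free GFP-ferritin or untagged apoferritin. If only the untagged protein competes, the fusion isn't binding. Match the subunits too, since an H versus L preference could also explain this.

Make calcein and IRP2 your main readouts, using transferrin-free medium and a free iron control. Each cage holds up to 4,500 iron atoms, so uptake too faint to see may still deliver plenty.

To show endocytosis, I'd lightly label the ferritin that already works with Alexa 647 NHS ester, aiming for 2 to 4 dyes per cage. Use your working concentration for 30 to 60 minutes, with empty-vector and excess unlabeled ferritin controls. If you need GFP, coassemble about one tagged subunit per ten untagged.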